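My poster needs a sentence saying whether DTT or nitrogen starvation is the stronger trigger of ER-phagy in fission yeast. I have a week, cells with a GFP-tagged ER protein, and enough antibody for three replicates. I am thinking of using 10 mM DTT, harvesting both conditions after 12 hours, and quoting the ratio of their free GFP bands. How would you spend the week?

Spend it on imaging paired with those blots. Your ratio mixes delivery with proteolysis, and in fission yeast DTT can lower cleavage relative to starvation while giving more autophagosomes with membrane cargo. One comparison, uneven in strains and timing, underlies that warning.

Label vacuoles with Cpy1-mCherry, then photograph and blot the same wild-type cultures at 12 and 24 hours. Under DTT, a fainter band with vacuoles at least as green points to impaired digestion, whereas a decline in both means lower delivery. Try the delivery ranking first, and have your sentence name the treatment that puts more reporter in vacuoles.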